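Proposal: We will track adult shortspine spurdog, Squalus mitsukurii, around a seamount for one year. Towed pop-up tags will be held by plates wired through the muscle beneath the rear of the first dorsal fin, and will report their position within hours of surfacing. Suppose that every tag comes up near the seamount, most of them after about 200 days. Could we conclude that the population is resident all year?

Review: Readers will ask whether surface drift distorts the positions, but a few hours afloat is too short to matter much at the scale of a migration.

My concern is that the observation period depends on how long soft tissue can restrain a loaded wire. Under steady tension, a fine fastening may cut forward by imperceptible amounts until it comes free. The records then end on a schedule set by the mount, and the same late part of the year goes unseen in nearly every animal.

In the related common spurdog, wires in this muscle can migrate out after six or seven months, with drag the likely cause. That hasn't been shown in your species, but a cluster at 200 days would make me suspect it. You could say that the sharks were near the seamount when their tags came off. Claiming year-round residence would overlook any departure in the remaining five months.

To observe those months, borrow the placement that can last a year in common spurdog, with the plates set forward and the front wire through the cartilage at the base of the first dorsal spine. Verify on a carcass of comparable size that the needle can cross it without meeting the hard spine or vertebrae, and run the rear wire parallel through muscle. Then test the attachment by retrieving early tags where possible. If wires are pulling through, the plates should still be hanging from the harness.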